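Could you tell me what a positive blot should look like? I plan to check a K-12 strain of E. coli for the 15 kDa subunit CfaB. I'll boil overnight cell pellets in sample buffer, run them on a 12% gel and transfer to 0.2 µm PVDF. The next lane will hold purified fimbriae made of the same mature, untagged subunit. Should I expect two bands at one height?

With so small a protein, most people would fear losing it through the membrane, but your 0.2 µm pores are suited to that size. I would look instead at the fact that your reference is clean while your unknown is in a crude mixture. A separation responds to everything in the sample, so identical molecules in different surroundings need not finish in the same place.

Here the surroundings are the entire contents of the cells. Which way they move a band has to be learned by observation: E. coli lysate can consistently slow CfaB, through a component that is still unidentified. So your band may well sit somewhat above the pure one, and insisting on one height could lose you a good strain.

The proper reference is purified protein mixed into lysate, and it belongs on your first gel. Grow the parent lacking CfaB under the same conditions, and add fimbriae to part of its lysate before the sample buffer. Run pure fimbriae, spiked parent, test lysate and plain parent side by side, with equal cell equivalents in the lysate lanes. A positive is a band level with the spiked lane and missing from the plain parent.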